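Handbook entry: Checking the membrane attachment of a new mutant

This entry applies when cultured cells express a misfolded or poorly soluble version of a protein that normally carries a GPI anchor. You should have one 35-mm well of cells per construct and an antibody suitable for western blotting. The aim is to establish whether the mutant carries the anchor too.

Ordinary Triton X-114 partitioning can leave much of an aggregated protein aqueous, probably because its lipid is buried. Steps 3 to 5 matter most.

1. Prepare 2% Triton X-114 (lysis buffer) and 0.1% (wash buffer) in PBS, pH 7.4. Every separation takes 10 minutes at 37°C, then 10 minutes at 21,000 × g. Spin unchilled, since cold remixes the phases.
2. Lyse in 400 µL lysis buffer on ice for 30 minutes. Clear debris at 16,000 × g for 2 minutes at 4°C. Separate a reserved portion natively, so that comparison can reveal masking.
3. For each reaction, combine 120 µL lysate with 120 µL of 6 M guanidine hydrochloride for 45 minutes at room temperature. Denaturing only after separation would miss the aqueous aggregates.
4. Add 150 µL lysis buffer and 1,000 µL wash buffer, separate, and remove the aqueous phase thoroughly. Its roughly 0.5 M guanidine can prevent cleavage by phosphatidylinositol-specific phospholipase C (PIPLC).
5. Add 550 µL wash buffer to the roughly 50 µL detergent phase and chill until clear. This lowers guanidine to about 0.04 M while keeping the protein concentrated.
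6. Incubate with or without 8 U PIPLC for 2.5 hours at room temperature. Both tubes are needed because transmembrane proteins also enter detergent.
7. Separate again, add 30 µg BSA per phase as carrier, and precipitate with methanol/chloroform. Boil in SDS sample buffer and blot equal proportions.
8. Score enzyme-dependent loss from detergent, since delipidated protein binds PVDF poorly and the aqueous gain may be small. Slightly slower migration supports cleavage.
9. Reprobe for an endogenous anchored protein. If it also fails to shift, suspect leftover guanidine or inactive enzyme, and repeat with another wash.

These starting conditions rest on limited, qualitative evidence, and the enzyme's guanidine tolerance is uncertain. Do not assume they measure the anchored fraction.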